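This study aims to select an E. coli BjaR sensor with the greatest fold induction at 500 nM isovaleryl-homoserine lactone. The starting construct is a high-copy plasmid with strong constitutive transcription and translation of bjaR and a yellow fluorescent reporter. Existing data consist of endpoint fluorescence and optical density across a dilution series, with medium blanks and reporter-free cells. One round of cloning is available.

The primary candidate will carry B0033 ahead of bjaR, giving nominally 1% of the translation from B0034. We will skip intermediate strengths because the activator may be in such excess that it both causes leak and depresses induced output. The comparators will be the starting construct and a still weaker design with an inefficient start codon. Reporter translation will remain strong throughout. A bjaR knockout will test the source of leak, and persistent signal will redirect work to the reporter promoter or readthrough.

Background-corrected fluorescence per optical density will be fitted against concentration c as S = b + (a − b)c^h/(EC50^h + c^h), where h is the Hill coefficient. We predict that weakening will lower the baseline b, may raise the plateau a, and will raise the half-maximal concentration EC50. Each will be reported separately.

We will select the highest S(500 nM)/b among constructs satisfying EC50 × 19^(1/h) ≤ 500 nM. Baselines indistinguishable from autofluorescence will be flagged as giving unreliable ratios. Because support comes from a single strain, the predicted gain in output will be tested directly.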